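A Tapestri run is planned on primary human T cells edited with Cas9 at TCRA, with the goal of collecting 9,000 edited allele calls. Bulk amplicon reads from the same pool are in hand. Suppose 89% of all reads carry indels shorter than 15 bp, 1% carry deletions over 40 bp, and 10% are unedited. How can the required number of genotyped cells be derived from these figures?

Each allele ends up unedited, with a small indel, or with a long deletion. Let s and L be the fractions of all bulk reads in the last two classes, so that bulk editing is s + L.

If the single-cell assay reported small indels at the same frequency but counted no long deletions as edits, its rate would be about s. The planning figure is therefore exposed by about L.

That matters when L is large. At one PDCD1 site with many long deletions in primary human T cells, Tapestri reports much less editing than bulk, with deletions over about 40 bp scarcer. Such a target calls for comparing both assays' indel-length histograms before a large run.

Here, L is 0.01. Missing every long deletion would move the rate only from 0.90 to about 0.89, so bulk is a reasonable planning figure.

With two alleles per cell, N genotyped cells give about 2N × 0.90 edited calls. Setting this equal to 9,000 gives N = 5,000, and using 0.89 would add only about 1%. Plan for 5,000 genotyped cells, with the usual allowance for recovery when loading.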